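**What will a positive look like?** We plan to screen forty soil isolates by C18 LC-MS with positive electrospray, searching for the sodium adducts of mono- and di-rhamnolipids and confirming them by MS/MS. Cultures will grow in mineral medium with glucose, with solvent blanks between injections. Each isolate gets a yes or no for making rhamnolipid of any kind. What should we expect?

**Best answer:** Medium background is the usual fear, but salts and glucose contain no rhamnolipid.

More interesting is that your detection step is reactive, and such steps can invent variety. In DNA footprinting, chemicals meant to cut at purines also cut at one thymine substitute, for unknown reasons, adding bands. Here, electrospray can apparently add rhamnose as well as remove it, so a weak di-rhamnolipid ion coeluting with its mono-rhamnolipid may be an artifact rather than the parent.

That conversion needs a real rhamnolipid to start from, however, and you accept any kind. It cannot turn a no into a yes. Expect producers to show either or both ion families, and score them as planned.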